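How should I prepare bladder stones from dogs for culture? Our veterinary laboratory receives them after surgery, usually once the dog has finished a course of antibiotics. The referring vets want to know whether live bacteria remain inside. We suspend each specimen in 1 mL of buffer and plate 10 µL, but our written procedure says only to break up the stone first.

Most people would reach for a mortar and give it a quick grind. That can leave survivors locked in grit, and when one colony represents 100 CFU/mL, modest losses produce false negatives. Try beating the stone in your buffer with metal beads in a reinforced tube, once for 15 seconds at around 8,000 rpm. The extra release appears to exceed the killing. Identify even scant growth and include blanks. This advice rests on limited experience with human stones, so compare both methods on equal-weight pieces of your own.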